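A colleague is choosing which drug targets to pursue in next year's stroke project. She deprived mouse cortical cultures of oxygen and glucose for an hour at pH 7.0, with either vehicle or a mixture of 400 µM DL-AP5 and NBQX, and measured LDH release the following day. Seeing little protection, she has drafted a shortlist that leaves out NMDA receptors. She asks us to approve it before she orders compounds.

Keep NMDA receptors on the shortlist, and repeat with 50 µM D-AP5. Near pH 7.0, the L-isomer in DL-AP5 potentiates acid-sensing ion channel 1a (ASIC1a), as glutamate does. This could offset protection, although that cancellation is unproven. Changing isomer may not suffice, because even blockers without this action can raise extracellular glutamate during deprivation and worsen ASIC-dependent death. Measure medium glutamate, and compare vehicle with D-AP5 at matched pH, each with and without the ASIC1a inhibitor psalmotoxin-1 (100 ng/mL). Protection that emerges only under ASIC inhibition suggests a masked NMDA receptor contribution.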